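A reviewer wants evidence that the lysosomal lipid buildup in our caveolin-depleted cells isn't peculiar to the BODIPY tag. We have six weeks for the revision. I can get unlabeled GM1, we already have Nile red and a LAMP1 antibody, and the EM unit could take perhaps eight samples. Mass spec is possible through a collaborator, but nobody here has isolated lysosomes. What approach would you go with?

I would load the cells with unlabeled GM1, detect it after fixation with fluorescent cholera toxin B subunit, and measure the signal in LAMP1 compartments, with EM as support. That answers the reviewer directly, because the lipid traffics without any tag.

1. In week one, order the toxin conjugate and pilot the loading. Start with 5 µM GM1 and 0.2% albumin, left on for 3 hours at 37 °C, since missorting in cells lacking caveolae may take hours of lipid excess to appear. That does not hold in every system, so check it in both control and depleted cells. Also try 20 and 50 µM in low-serum medium, your BODIPY timing and an overnight load. Choose the lowest dose giving clear signal, since heavy loading fills control lysosomes too.

2. Work out the staining alongside this. Fix in 4% formaldehyde and permeabilize gently with about 0.05% saponin, avoiding methanol and Triton, which extract lipids. Start with toxin at 1 µg/mL. Never add it to live cells, because it clusters GM1 and changes its trafficking. If surface signal dominates, block with unlabeled B subunit before permeabilizing.

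3. In weeks two to four, run three independent experiments comparing control and depleted cells, with and without GM1. Include a rescue or second siRNA. Measure toxin intensity within a LAMP1 mask, both in total and as a fraction of the cell's signal, using experiments as your replicates.

4. Book EM now and submit samples by week three. Use the eight slots for those four conditions in duplicate, and score multilamellar bodies blind. Ask for osmium postfixation to preserve the membranes. EM shows storage independently of any probe, although it cannot identify the lipid.

5. Keep the last two weeks for analysis and one repeat.

Nile red at 0.5 µM can show the inclusions, but it is only a supporting readout, since it is not specific for glycolipids and lipid droplets can dominate its signal. I would not learn lysosome isolation on this deadline, but do freeze matched cell pellets. If the toxin staining fails, whole-cell mass spec plus EM is a reasonable fallback, provided you note that it measures total lipid. Should only the loaded cells differ, frame the claim as defective handling of excess glycosphingolipid.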